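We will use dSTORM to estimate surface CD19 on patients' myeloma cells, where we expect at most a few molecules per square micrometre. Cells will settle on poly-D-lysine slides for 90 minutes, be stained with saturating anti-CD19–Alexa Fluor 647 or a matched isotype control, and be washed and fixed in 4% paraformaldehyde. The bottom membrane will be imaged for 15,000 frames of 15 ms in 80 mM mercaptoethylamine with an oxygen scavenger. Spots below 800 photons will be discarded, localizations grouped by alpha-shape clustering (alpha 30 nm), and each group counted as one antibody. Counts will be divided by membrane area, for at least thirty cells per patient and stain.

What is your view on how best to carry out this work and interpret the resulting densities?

Counting by dSTORM works best when labels are well separated and each produces a compact cloud of blinks, so I first considered whether your clustering would merge or split antibodies. At three molecules per square micrometre, randomly placed nearest neighbours are roughly 300 nm apart, and only about 1 to 3% have one within 30 to 60 nm. Alexa Fluor 647 spots above 800 photons should localize to roughly 10 to 15 nm, so repeated blinks should group together at your setting. With drift corrected over the 225-second recording, neither error should change your conclusions. Sparse antibody on glass will show you what a single label looks like.

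The method also relies on a flat, accessible membrane, as on a spread cultured cell. Myeloma cells are rounder, and you stain after attachment, so antibody must reach the underside. Ninety minutes on poly-D-lysine should give a usable contact patch, and antibody has only a few micrometres to diffuse, with very little antigen to consume it. Tight contacts could exclude some, but I would expect a modest undercount. Labelling confined to the rim would be the reason to stain in suspension instead.

Finally, marrow samples lack the uniformity of a cell line. B cells and many normal plasma cells express CD19, so a few could pass for a positive tumour subset. They will generally be much brighter than your expected range, and CD138 and CD38, with an aberrant marker such as CD56 where applicable, will help identify the right cells.

I would go ahead as planned, staining cold to limit internalization and matching the isotype's concentration and dye loading. Report each cell's density against that patient's isotype distribution. A footprint of roughly 50 square micrometres gives 50 counts at one molecule per square micrometre but only five at 0.1, so background will set your detection limit. Densities clearly above it are reasonable, probably slightly low, estimates of accessible surface CD19, since one antibody can bind two molecules and some labels go undetected.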